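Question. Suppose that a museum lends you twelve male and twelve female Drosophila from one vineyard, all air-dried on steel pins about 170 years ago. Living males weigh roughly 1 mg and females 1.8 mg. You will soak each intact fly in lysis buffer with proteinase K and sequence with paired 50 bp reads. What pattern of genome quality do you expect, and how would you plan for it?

Model answer. Body size has two possible effects on anything preserved by evaporation. It influences how much DNA is present at death, and also how long the interior stays wet enough for enzymes and microbes to destroy it. Where the second effect dominates, the specimen that begins with more ends with less that can be read.

The females may thus have decayed for longer, leaving shorter fragments and patchier coverage. Ranking these flies by weight could reverse their true order of quality.

Reasoning alone cannot say which effect wins. Limited experience with pinned Drosophila favours preservation: even a 1 mg male can yield a good genome at this age, and weak libraries tend to come from females. The drying explanation is unproven, and not every laboratory finds the pattern.

I would provisionally allow for six weak females, perhaps more in such old material, and one weak male, dividing the sequencing reserve accordingly. To check, I would run all the libraries shallowly and compare the sexes for autosomal insert length, mapped fraction and duplication. If the pattern holds, females should look worse. Otherwise I would reassign the reserve before sequencing deeply.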